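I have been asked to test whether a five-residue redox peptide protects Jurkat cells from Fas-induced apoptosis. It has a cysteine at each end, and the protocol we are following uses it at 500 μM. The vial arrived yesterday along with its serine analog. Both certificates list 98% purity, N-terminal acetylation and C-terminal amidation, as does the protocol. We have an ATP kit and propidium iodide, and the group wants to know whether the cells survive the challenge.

Is there any reason not to follow the protocol? Short peptides with terminal cysteines can severely damage cells at hundreds of micromolar when their ends are free, even if the capped version protects. That catches people who order from a bare sequence and receive the supplier's default. My certificates show both ends capped, just as the protocol specifies. I have the intended molecule, so I will go ahead with these vials.

First I will reduce the peptide with dithiothreitol for 30 minutes at 37°C, using at least one molecule per disulfide. I will settle the amount by measuring free thiols with Ellman's reagent, allowing for the reductant's own signal. Every control will get the same dithiothreitol carryover.

Next comes the ordinary dose range, with peptide alone from about 10 to 600 μM, using the medium, cell density and duration planned for the challenge. Percent viability is 100 × (treated − blank)/(untreated − blank). I will carry forward the doses that leave roughly 90% or more, including 500 μM if it qualifies. Keeping several makes sense because the useful dose varies between systems.

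Then I will add the peptide and the Fas stimulus together. The plate will also hold cell-free blanks, untreated cells, stimulus alone, peptide alone, and the serine analog with and without stimulus. The analog tells me whether any protection depends on the thiols.

Finally, I will read ATP and propidium iodide staining in parallel wells. Fewer stained cells without preserved ATP would suggest that death has only been delayed. If both readings improve over stimulus alone in independent repeats, I will report protection at those doses. Nothing needs reordering, so I can seed the first plate today.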